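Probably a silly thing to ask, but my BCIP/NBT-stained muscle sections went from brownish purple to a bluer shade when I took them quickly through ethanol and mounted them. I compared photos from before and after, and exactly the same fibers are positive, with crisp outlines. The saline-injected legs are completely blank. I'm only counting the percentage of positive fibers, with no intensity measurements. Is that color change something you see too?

Yes, that shift is normal with BCIP/NBT. The precipitate often looks brownish purple straight out of the substrate and turns bluer in ethanol. With the same fibers positive, crisp outlines and blank saline legs, your percentages are unaffected, so go ahead and count.

For future batches, keep the ethanol steps brief and consistent, since a long soak can remove weak staining. It's also worth photographing the slides soon if you used a xylene-based mountant, because the precipitate can fade or form crystals in it during storage. An aqueous mountant such as glycerol gelatin avoids that if you need to keep them.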